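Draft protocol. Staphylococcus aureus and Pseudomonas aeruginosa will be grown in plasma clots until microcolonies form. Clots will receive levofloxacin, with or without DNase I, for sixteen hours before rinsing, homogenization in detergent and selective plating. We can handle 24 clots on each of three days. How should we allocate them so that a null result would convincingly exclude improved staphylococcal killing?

Comments. One treatment may alter the size of the things being counted. When a cluster earns a single entry, splitting it adds entries, and replication only makes that bias more precise. Fish surveys probably suffer similarly when observers record neighbouring schools separately at close range but as one sighting far away.

Here each staphylococcal aggregate earns one colony. DNase probably divides aggregates that outlast homogenization, so extra colonies could offset extra deaths and produce a persuasive but false null. Excluding a benefit requires spending some clots on distinguishing the two effects.

1. Each day, assign six clots apiece to vehicle, DNase alone, levofloxacin alone and the combination.
2. Image one per arm at the top, middle and bottom, comparing cluster sizes.
3. Count the other five, including fluids and rinses, and see whether DNase alone exceeds vehicle.
4. Inspect the homogenates. If clumping differs, wash out the drug and sonicate half of each, validating that counts plateau and dispersed control cells survive.
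5. Report no detectable extra killing only if counts remain equal at matched dispersion.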